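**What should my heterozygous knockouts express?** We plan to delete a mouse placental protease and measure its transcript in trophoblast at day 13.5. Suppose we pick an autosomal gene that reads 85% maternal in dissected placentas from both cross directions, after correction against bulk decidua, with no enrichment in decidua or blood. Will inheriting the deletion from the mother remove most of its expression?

**Best answer**

Your prediction assigns a measurement on a whole piece of tissue to one compartment. Grinding pools that compartment with its neighbours, and it gets the credit for their output. An insect midgut homogenized whole can likewise seem the chief site of wood digestion, because enzymes in its wall are counted with those in the food.

Your neighbour is the thin band of maternal cells touching invasive trophoblast. If it supplies 70% of this transcript, a biallelic gene reads 85% maternal. Your deletion would then remove only about half of trophoblast expression, and a healthy placenta might wrongly persuade you that the protease is dispensable.

The correction doesn't exclude this, even if it restores 50:50 genome-wide. Interface genes can slip through, probably because their cells cling to the placenta but are diluted in bulk decidua. So you can't yet predict either outcome. Before breeding, locate the transcript by in situ hybridization, then measure its alleles in cultured trophoblast from both crosses. Expect a near-null only if the maternal bias holds there.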